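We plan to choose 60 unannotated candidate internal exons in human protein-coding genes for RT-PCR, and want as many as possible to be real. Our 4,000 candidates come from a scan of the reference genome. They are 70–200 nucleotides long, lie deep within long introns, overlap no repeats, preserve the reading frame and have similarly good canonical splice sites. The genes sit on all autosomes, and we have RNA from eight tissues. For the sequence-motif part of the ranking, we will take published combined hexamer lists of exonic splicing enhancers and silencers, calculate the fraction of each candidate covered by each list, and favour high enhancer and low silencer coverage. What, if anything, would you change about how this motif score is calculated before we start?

Your candidates are already similar in splice-site quality, frame and position, so the motif score could decide much of the ranking. That makes it worth considering what else would move that score.

Dividing by length removes the advantage of longer candidates, though short ones will be noisier. Overlapping hexamers are harmless if each nucleotide counts once per list. Repeats could supply misleading motifs, but you have excluded them. If your frame filter also removes stop codons, it will deplete some silencers containing TAG, but every candidate has passed that same filter. Combining lists blurs strong and weak motifs, although I doubt that reweighting would gain much.

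The lists also measure base composition. Enhancer sets tend to favour purine-rich and many GC-containing words, while silencer sets include many T-rich ones. Your candidates come from across the autosomes, where regional GC content varies widely, and deep intronic sequence largely reflects its surroundings. An ordinary stretch of one intron could therefore outscore a real exon in another simply because of its neighbourhood. With only 60 chosen from 4,000, even a modest shift could fill many of your places.

Shuffling each candidate would correct for composition, but would also discard useful signal, since real exons often differ in composition from their introns. The neighbouring sequence makes a better baseline. It shares the regional bias, and it is the background against which the splicing machinery must recognise the exon. Estimating that baseline adds some noise, but your long introns provide enough sequence to keep it small.

I would calculate both coverages in about 500 nucleotides on each side, omitting repeats and the 50 nucleotides nearest each splice site, then rank on enhancer excess and silencer deficit relative to those flanks. Before ordering primers, check that this separates annotated exons of similar length from matched intronic decoys better than raw coverage does. I am fairly confident that the raw score carries regional bias, and moderately confident that correcting it will give you more real exons.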